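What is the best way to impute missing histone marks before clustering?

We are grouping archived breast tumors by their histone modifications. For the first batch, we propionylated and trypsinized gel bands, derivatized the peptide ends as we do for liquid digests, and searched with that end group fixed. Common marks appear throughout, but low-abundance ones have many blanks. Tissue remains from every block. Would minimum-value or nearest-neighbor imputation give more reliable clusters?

Some of those blanks may have been created at the bench, and either imputation could turn them into misleading clusters. If your end group comes from phenyl isocyanate (PIC) at the customary 1% for one hour, expect incomplete reaction in gel-derived material. Rare marks lose signal to an underivatized form that your fixed search cannot report.

Search again with +119.0371 Da optional at peptide N-termini. For a handful of strong peptides, express the derivatized area as a fraction of both forms combined. Use this to compare preparations, since unequal ionization prevents it from being a true yield.

If the free forms are substantial, prepare the tumors again. **To every 10 µl of digest buffered at pH 8.5, add 3 µl of freshly diluted 5% (v/v) PIC in acetonitrile, and react at 37 °C for 90 minutes.** Handle PIC in a hood. Make both changes, because prolonging the weak reaction is not an established remedy. These settings have a narrow evidence base, so confirm that your fraction improves on surplus tissue. Then cluster only samples prepared alike.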